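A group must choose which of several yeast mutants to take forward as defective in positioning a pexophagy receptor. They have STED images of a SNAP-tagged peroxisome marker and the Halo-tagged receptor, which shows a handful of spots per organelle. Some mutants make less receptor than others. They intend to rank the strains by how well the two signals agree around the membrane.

Ranking by dual-STED correlation is tempting. However, each profile equals signal plus independent labelling and photon noise. Noise leaves covariance unchanged but inflates variance, so observed r ≈ true r × √(q1 × q2), where q is each channel's real variance fraction. Sparse receptor means small q, so poorly expressing mutants look mispositioned.

Raise q by recording receptor-GFP confocally, and give the marker Halo, which outlabels SNAP, with STED. Correlate along the STED contour, interpreting r at confocal resolution alongside receptor intensity. The gain is unquantified, so check profile reproducibility in the dimmest mutant before ranking.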